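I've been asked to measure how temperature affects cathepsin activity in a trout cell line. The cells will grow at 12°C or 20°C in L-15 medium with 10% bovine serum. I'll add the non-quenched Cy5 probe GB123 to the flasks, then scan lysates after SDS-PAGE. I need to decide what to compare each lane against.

My first thought is unlabeled cells, but that removes the entire reagent when I only care about its reactivity. Anything its mere presence does would count as specific. Fly geneticists have this problem with silencing RNAs, which can activate a neuronal energy sensor even without a target, possibly just by occupying the silencing machinery.

A probe with no working warhead would be my targetless RNA. Without one, I might overestimate activity, or mistake differing background for a temperature response.

With serum-grown mammalian cells, GB123 and its inactive amide analog GB125 both label albumin strongly near 66 kDa, while quenched GB119 labels it weakly. Why the signal survives SDS is unknown. My flasks contain serum too, so I suspect the same band, but must check.

At each temperature I'll run both GB123 and GB125 at 1 µM, with and without an hour of 50 µM JPM-OEt beforehand. I'll measure only bands that the inhibitor suppresses and GB125 misses.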